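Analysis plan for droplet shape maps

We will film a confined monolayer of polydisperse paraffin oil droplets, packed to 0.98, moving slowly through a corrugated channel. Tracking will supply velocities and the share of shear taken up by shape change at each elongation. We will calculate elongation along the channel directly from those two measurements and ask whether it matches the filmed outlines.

A hurried analysis might blame any mismatch on the assumed contact length for neighbor swaps. That length matters when a vertex model predicts yield values, which the classical cutoff misses. Our calculation contains no cutoff, because the measured curve already includes rearrangements whenever they begin.

We will therefore obtain local shear from the velocities, weight it by the measured reversible share at the current elongation, and accumulate shape change along each trajectory. We will compare those shapes with the images as planned, without fitting a cutoff.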